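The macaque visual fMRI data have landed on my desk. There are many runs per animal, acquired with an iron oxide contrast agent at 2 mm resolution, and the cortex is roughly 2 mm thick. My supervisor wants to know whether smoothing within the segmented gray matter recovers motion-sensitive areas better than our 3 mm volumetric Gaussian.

Ordinarily I'd set both to 3 mm FWHM and compare overlap, but that confuses anatomy with smoothing strength. A ribbon one voxel thick offers fewer voxels to average, so masking could win by doing less.

I'll filter repeated unit-variance white noise on each monkey's grid, resampling included, and take N = 1/output variance in gray matter. Then I'll tighten the Gaussian to the masked median N, checking real residuals because the match is approximate. Anatomy earns credit for better maps only if masking beats that Gaussian and no smoothing against held-out runs.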